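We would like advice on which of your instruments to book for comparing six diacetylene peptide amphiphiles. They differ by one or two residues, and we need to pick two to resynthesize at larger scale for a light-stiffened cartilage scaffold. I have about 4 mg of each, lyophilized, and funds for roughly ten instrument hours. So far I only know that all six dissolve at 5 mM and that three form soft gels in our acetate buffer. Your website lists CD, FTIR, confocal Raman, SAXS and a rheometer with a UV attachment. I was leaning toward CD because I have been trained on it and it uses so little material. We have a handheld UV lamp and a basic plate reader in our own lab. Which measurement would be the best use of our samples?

I'd spend your hours on the UV rheometer, after a color screen in your own lab. It directly measures the stiffening you need, whereas neither a strong beta-sheet signal by CD nor gelling in acetate guarantees polymerization. The reaction seems to need a particular packing, so a runny sample may be your best.

Assuming a molecular weight near 1,000, you have about 800 µL of each at 5 mM. Put 50 µL of each in water at pH 5, 7 and 9 into a plate, since the optimum may vary with sequence. Irradiate uncovered at 254 nm, and read near 640 and 540 nm after 0, 1, 2, 5 and 10 minutes. Check your lamp, since 365 nm is much slower. Rapid, deep blue development is promising. Repeat under physiological pH and salt, which may change the ranking.

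Take the best three or four to the rheometer, each at its best pH, confirming with us beforehand that the attachment delivers 254 nm through quartz. Liquids may only thicken, so if any candidate is runny, set them all in the same matrix, such as 10% multiarm PEG, and include a matrix-only control. An 8 mm plate with a 0.5 mm gap needs only about 30 µL, though very soft gels may need a 20 mm plate and 160 µL. Use a solvent trap, 1 Hz and 0.5% strain, and record a stable baseline before irradiating. Duplicates should take about eight hours. If 254 nm isn't available, compare gels with and without exposure to your own lamp.

Choose on final modulus, fold stiffening and stability in saline at pH 7.4. Save the remaining time for repeats, or SAXS if you need to explain a surprising difference.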